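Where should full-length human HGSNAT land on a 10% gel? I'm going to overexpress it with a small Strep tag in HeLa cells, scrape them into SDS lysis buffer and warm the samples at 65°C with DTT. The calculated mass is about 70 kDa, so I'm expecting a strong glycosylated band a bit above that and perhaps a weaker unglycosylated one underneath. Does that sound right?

You may well see that pattern, but those labels would be wrong. Expect a dominant band in the high 70s, probably aggregated protein. The monomer runs at 62 kDa and already carries glycans.

To see more monomer, isolate membranes from the same cells, solubilize them overnight at 4°C in 1% dodecyl maltoside, and clear at 100,000 g. Give the extract and leftover pellet a night at room temperature in reducing buffer with 2% SDS. Run both beside your heated lysate at equal cell equivalents, and name the bands from that comparison.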